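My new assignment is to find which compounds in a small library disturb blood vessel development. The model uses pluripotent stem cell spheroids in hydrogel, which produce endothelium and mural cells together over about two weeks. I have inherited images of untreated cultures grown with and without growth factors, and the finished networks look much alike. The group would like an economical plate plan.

I should run the whole library in two media, one basal and one with 50 ng/mL VEGF and 20 ng/mL FGF2. Leaving the factors out looks like an easy saving, but matching endpoints hide different histories. Supplemented spheroids sprout outward early, while unsupplemented ones start their vessels internally. A compound can wipe out the network in one condition and leave normal coverage in the other. An intermediate dose is no shortcut, since final area may barely depend on dose.

After induction, I will treat from day 2 to day 12, with both media and their own vehicle wells on each plate. Images around day 6 will show sprouting, and those on days 12–14 will give area, branch count and length. I will score sheets, rounded cells and missing endothelium separately. Each effect gets judged against the mean and scatter of vehicle wells in the same medium, and a hit in either counts.

Support for this comes from few compounds in one line, so I will first check that ours forms networks in both media and sprouts more with supplements.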